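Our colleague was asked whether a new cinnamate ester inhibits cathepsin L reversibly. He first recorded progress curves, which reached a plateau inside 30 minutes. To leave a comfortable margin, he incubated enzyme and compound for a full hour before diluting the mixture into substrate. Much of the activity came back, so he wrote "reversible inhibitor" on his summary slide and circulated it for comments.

The label is premature. A plateau shows that the enzyme is inhibited, but such a weak electrophile may need many more hours to attach for good, so doubling the plateau time guarantees nothing. He should run 1-hour and 12-hour preincubations, dilute both 100-fold into substrate, and express each final rate relative to vehicle-treated enzyme kept equally long, which corrects for natural decay. Recovery that dwindles towards zero suggests slow irreversible inactivation. Only substantial recovery that holds steady would justify his slide, and then only for the period tested.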